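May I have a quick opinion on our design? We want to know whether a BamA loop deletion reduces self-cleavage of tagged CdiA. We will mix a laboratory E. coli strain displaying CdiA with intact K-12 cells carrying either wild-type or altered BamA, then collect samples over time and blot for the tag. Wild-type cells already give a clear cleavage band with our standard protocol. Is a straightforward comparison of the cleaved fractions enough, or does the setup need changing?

Go ahead with your standard protocol and compare the cleaved fractions. The setup would need rethinking if you were putting purified BamA into liposomes. There, the experimenter chooses the bilayer, and E. coli polar extract can abolish CdiA cleavage despite supporting BamA's folding activity, which is why DMPC is the starting choice. Your receptor sits in the outer membrane of intact cells, so there is no reconstitution lipid to get wrong, and your wild-type band confirms that the reaction proceeds.

Grow both recipient strains to the same phase and mix them with the CdiA strain at the same cell ratio. Include the CdiA strain alone to measure background. Take samples at matched times from independent cultures, keep the blot exposures unsaturated, and calculate cleaved/(cleaved + uncleaved).

Also check that the two strains have similar amounts of BamA in their outer membranes, since a loop deletion can lower abundance. If those amounts match and cleavage falls reproducibly, you can conclude that the deletion impairs BamA's ability to trigger the reaction.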